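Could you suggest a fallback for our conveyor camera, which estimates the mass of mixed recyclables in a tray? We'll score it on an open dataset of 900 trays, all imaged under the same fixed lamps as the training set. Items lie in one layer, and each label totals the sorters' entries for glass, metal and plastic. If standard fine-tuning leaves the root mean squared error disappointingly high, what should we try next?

Lighting would normally get the blame, but yours doesn't change between training and testing. Your labels, though, are added up from written entries. Wherever that's done, one misplaced digit can make a total absurd, and squaring the errors lets a few absurd totals govern the score. Glass entered as 6,000 g in place of 600 g would charge your camera with a 5.4 kg underestimate. You could waste months on bigger models that way.

I can only suspect such slips in this dataset, so check its labels, ideally before you score anything. Flag masses that a tray couldn't hold, compare each material with its normal range, and verify the sums. Look at the flagged images, fix only entries with independent evidence, and recompute the totals. Exclude irreparable trays, but never drop one just because the camera misses it. Finally, score identical predictions against the original and corrected labels, and publish both results with your change log.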